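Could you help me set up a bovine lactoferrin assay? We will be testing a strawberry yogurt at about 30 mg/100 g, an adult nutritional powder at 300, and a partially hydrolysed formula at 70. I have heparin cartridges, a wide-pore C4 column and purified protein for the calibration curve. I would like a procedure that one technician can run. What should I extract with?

You are asking one clean calibration curve to serve three quite different foods. A curve only accounts for what reaches the detector. Each food may withhold a different share during extraction, or contribute substances that weaken binding during cleanup, so success with one cannot vouch for another.

Lactoferrin may stay associated with food components, while metals such as calcium hamper its capture on heparin. You could validate on the adult powder and then wrongly report the formula as deficient. Partially hydrolysed formula gives mixed results between labs, sometimes losing about half, and the explanation hasn't been tested.

Start with two extractions in warm 0.2 M phosphate at pH 8. Run each of the three products with and without spikes covering its expected content, and keep this simple buffer wherever you recover at least 90% of the addition, as you often will.

For any that fall short, prepare fresh phosphate containing, per litre, 120.1 g urea (2 M), 4.68 g NaCl (80 mM), 1.49 g disodium EDTA dihydrate (4 mM) and 1.6 mL Tween 20 (0.16%). Bring it to pH 6.0 last. The evidence is from a single lab, but binding withstands this urea, the full combination works best, and pH 7 or 8 recovers less. Consider two or three extractions for the yogurt and formula, both under 100 mg/100 g, and then spike again.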